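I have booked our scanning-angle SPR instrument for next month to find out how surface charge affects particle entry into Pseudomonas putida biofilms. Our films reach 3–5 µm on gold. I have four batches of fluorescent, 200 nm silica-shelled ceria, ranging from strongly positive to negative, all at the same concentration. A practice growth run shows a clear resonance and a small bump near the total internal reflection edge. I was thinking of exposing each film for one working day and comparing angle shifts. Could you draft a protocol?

Make minimum reflectivity your main early measurement. The plasmon reaches only 300–400 nm into the film, and loosening there can pull the angle down for roughly eight hours, with or without penetration. A working day of angle shifts could make all four batches look alike. Scattering and absorption by particles reaching the base can meanwhile make the dip shallower.

1. Save full scans throughout growth and exposure. Fit each dip locally for angle θ and minimum reflectivity R, avoiding any normalisation that erases depth changes.
2. Inject once both values plateau. During growth, expect θ to climb and R to rise briefly before subsiding. Include replicate films and a particle-free control.
3. With injection as t₀, plot ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀) over time, subtracting the control from each.
4. Rank the batches by the size and speed of a sustained ΔR increase exceeding control and replicate variation. This is your primary result, even if Δθ is negative.
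5. Plot ΔR against Δθ. Weak interaction gives a horizontal trace, whereas penetration moves it upward. The slope need not be positive early on.
6. Extend exposure to 24–48 hours if your booking allows. A late rise of θ above baseline supports basal accumulation.
7. Fit a Fresnel model with separate basal and bulk layers, looking for an increased imaginary refractive index at the base. Expect poorer fits as the film becomes heterogeneous.
8. Locate the fluorescent particles by confocal imaging, since restructuring alone can raise R.

Your small bump may be a waveguide feature, but do not depend on it. It can vanish as the edge rounds, and rounding also accompanies ordinary maturation.

Support for this approach is limited to a narrow range of conditions, so establish your own timings in the first long run.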